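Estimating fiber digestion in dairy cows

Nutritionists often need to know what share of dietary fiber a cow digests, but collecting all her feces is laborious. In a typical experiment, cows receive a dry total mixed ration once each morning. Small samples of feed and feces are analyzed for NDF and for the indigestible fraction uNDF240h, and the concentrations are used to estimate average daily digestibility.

The hour of collection shifts the answer. Fecal uNDF240h and calculated fiber digestibility tend to be lowest 0–4 hours after feeding and near their peak at 12 hours. Sampling more cows at the same convenient hour leaves this bias intact. To approximate the daily mean, collect about 8 hours after feeding, or average samples taken at 12 and 24 hours, and repeat for three days. Because the evidence is limited, check your schedule against round-the-clock composites from several cows, and map the daily curve first under other feeding systems.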